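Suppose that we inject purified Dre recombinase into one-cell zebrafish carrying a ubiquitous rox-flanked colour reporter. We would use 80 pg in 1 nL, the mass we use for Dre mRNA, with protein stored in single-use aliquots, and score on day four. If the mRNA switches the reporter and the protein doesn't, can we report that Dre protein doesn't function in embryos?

Best answer: The comparison holds mass constant between a thing that makes enzyme and the enzyme itself. That looks fair, but one side gains new molecules with every round of translation, and the other has only its starting stock. Failure on the second side may say more about quantity than about function.

Your protein group could thus have far less recombinase over time than your RNA group, and you would risk publishing a false negative. This is a suspicion for Dre, but it is the probable explanation for the behaviour of TAT-Cre, which looks inert in zebrafish at 100 pg.

Give TAT-Cre about 1 ng, however, and roughly two thirds of carriers are healthy and completely converted. Even 0.5 ng leaves most mosaic, so modest increases from a picogram dose can mislead. Dre may have a different potency and toxicity, so test 0.5, 1, 2 and 5 ng by injecting 1 nL of 0.5–5 µg/µL into the cell. Keep the mRNA as a positive control and add buffer-injected siblings. If quantity is the obstacle, you should see mosaics and then complete switching as the dose climbs. If nothing switches, report that this preparation failed over that range.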